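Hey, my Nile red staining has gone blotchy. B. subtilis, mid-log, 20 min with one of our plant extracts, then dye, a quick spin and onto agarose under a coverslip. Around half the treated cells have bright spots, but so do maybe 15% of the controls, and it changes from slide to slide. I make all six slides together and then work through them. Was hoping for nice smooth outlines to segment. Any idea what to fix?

The likeliest culprit is the wait under the coverslip. B. subtilis soon runs short of oxygen there and loses membrane potential, which produces Nile red spots. Check whether your spotty controls were the later slides, or image one fresh control immediately and again after 10 and 20 minutes.

I'd fix things in this order:

1. Make one slide at a time and finish imaging within about five minutes. Stagger the extract additions so that each sample gets 20 minutes, and keep the cultures shaking.
2. Avoid stress during handling. Use warm tubes and pads made with medium, spin for only 30 to 60 seconds, and resuspend at once. You can often skip the spin altogether.
3. If there are specks between cells, suspect precipitate. Use fresh DMSO stock at about 0.5 to 1 µg/mL final, and check a cell-free pad with dye and extract.
4. If spots grow as you watch, reduce the light. Focus in phase contrast and expose each field once.

The extra spots in treated cells may well be real, since many plant compounds disturb membranes. Run matched solvent controls first and last, and if they stay smooth while treated cells are spotty, score that as a result and test for depolarisation with DiSC3(5).

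For outlines, segment on phase contrast and use Nile red just to place septa, so real spots won't spoil your masks.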